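When is a cell-type label really a label for just one cell type?

Fly geneticists can destroy larval salivary glands by attaching a death gene to a genetic switch catalogued as gland-specific. With several such switches, every larva dies, although larvae can manage without the glands on soft food. The switches probably operate in vital tissues too.

Veterinary pathologists estimate how fast a dog's mast cell tumour is dividing by staining for the protein Ki-67. Inflammatory and supporting cells can take up the stain as well, so automated counts run high. In each case, a tool trusted to select one population apparently reaches others, whose contribution gets misassigned.

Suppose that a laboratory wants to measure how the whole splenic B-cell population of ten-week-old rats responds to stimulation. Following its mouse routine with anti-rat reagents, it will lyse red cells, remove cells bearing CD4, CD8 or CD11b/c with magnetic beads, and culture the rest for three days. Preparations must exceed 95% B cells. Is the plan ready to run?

The recipe has crossed a species boundary with its assumptions unexamined. Anti-CD4, like the fly switch, removes whatever it recognises. Here the additional population is the B cells of the marginal zone, a quick-responding group surrounding the spleen's white pulp. Losing them would let a largely follicular response pass for that of all B cells, even with excellent purity.

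In mice these cells lack CD4, but in rats most carry it, while follicular cells remain unstained. Pathologists can reduce their problem by ignoring weak staining, but nearly half of these B cells are as bright as T cells. The predicted loss is roughly half or more.

The plan therefore needs changing. Replace anti-CD4 with anti-CD3 or anti-TCRαβ, and test every depletion antibody on unseparated cells. Then count marginal zone and follicular cells before and after separation, checking that similar fractions survive.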